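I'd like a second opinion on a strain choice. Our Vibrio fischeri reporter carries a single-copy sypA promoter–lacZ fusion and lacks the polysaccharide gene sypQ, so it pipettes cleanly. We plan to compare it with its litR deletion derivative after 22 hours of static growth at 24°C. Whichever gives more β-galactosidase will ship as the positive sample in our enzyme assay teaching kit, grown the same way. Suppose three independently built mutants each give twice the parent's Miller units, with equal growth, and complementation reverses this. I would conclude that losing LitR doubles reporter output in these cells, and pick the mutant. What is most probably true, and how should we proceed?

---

Could the twofold difference come from the cell density reading? Miller units divide by optical density, and clumps can distort that. Static growth could favor a pellicle, especially without LitR. But both strains lack sypQ, so they cannot build the usual Syp matrix. The cultures pipette cleanly and growth is equal. I see little room for a twofold error there.

Could a stray mutation explain it? That is very unlikely in three independent mutants. Complementation also reverses the effect, which ties it to litR. Could plasmid copy number differ? No, the fusion is single copy.

Does the sypQ deletion change the biology? It might. A strain that makes the polysaccharide could regulate the promoter differently. LitR could also act indirectly. Does either matter here? I don't think so. The claim concerns reporter output in these cells, and these are the cells that will ship.

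What about growth conditions? LitR is a quorum sensing regulator, so its effect could vary with density, medium or aeration. That would worry me if the kit used shaken or younger cultures. But the kit uses the same 22 hours of static growth at 24°C. The comparison already tests the intended use.

So what is most probably true? Given the results you describe, I am confident that losing LitR roughly doubles reporter output in this background under these conditions. Pick the mutant and go ahead as planned.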